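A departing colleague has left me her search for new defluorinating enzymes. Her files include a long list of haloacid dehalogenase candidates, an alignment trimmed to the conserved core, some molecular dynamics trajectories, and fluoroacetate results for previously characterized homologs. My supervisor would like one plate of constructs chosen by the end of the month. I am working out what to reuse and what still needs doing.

The assay results matter most, because they let me train a predictor on complete sequences. The alignment needs redoing: trimming may have removed the C-terminal residues that help determine whether an enzyme defluorinates. Matching the catalytic core is not enough.

The trajectories can stay archived. Halide-pocket tightness doesn't sort defluorinators from their other relatives, and RMSF and RMSD aren't validated substitutes. Nor can I pick one promising branch, as the activity isn't confined to its own clade.

My first job is to audit the labels for confirmed negatives as well as positives, filling any shortage by assaying different clusters. Next I'll realign the untrimmed references and candidates with a structure-aware tool, discard unvarying positions, and convert the rest to one-hot features.

Those feed a random forest with 1,000 trees. Cross-validation will set features per split, node size, and splitting rule. Repeated stratified 80/20 splits will probably look optimistic, so I'll also leave out one cluster at a time, never separating a mutant from its parent. A nearest-homolog lookup is my baseline. If both disappoint, the plate becomes a diversity panel.

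If the forest holds up, most wells go to a broad spread of sequences scoring above roughly 0.8. Anything at 0.5 or under moves to the back, apart from a few wells for challenging this lightly validated ranking. A model of the terminal 41 aligned positions is only a second opinion.

At the bench, expressing cells get two HEPES washes to clear phosphate, followed by 1 mM fluoroacetate at 37 °C for 24 hours. Matching chloroacetate wells will distinguish dead constructs from dechlorinators. Detection takes 200 µL of supernatant plus 40 µL of 7.8 M HCl containing 400 µM xylenol orange and 250 µM zirconium. I have 15 minutes to read against matrix-matched standards, calling A480/A540 below 1.2 negative and above 1.8 more than 100 µM fluoride.

Hits go through purification and ion chromatography before I retrain. My report will claim nothing about other enzyme families or untested substrates.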